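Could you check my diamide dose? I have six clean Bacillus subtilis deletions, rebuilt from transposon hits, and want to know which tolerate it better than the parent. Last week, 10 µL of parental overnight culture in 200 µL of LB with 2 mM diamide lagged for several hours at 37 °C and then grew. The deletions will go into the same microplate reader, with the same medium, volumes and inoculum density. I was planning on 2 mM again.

Go ahead with 2 mM. A broth dose needs recalibrating when it is carried over to scattered cells on agar, where much less diamide can prevent colonies, probably because diffusion replaces whatever each cell consumes. Your strains will grow in liquid at the density and volume you already tested, so your calibration applies directly.

1. Grow independent overnight cultures of each deletion and the parent, and match their densities, because the inoculum affects the delay.
2. Add 10 µL of each to 200 µL of LB with freshly prepared diamide. Include at least three parental wells per microplate, plus diamide-free wells to reveal ordinary growth differences.
3. Follow growth for 30 hours at 37 °C and record when each well reaches OD600 0.5.
4. Divide each mutant's time by the parental mean. A ratio below one indicates faster recovery, which you should confirm across independent cultures.

Afterward, repeat the comparison at a few neighboring doses, since rankings can change. Any advantage you find applies to diamide, and other oxidants would need their own tests.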